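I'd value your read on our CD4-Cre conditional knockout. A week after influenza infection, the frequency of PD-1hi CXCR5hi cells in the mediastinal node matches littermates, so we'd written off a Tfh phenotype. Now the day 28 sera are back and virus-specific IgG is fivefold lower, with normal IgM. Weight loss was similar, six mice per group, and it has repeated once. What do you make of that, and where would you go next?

I wouldn't write off Tfh cells yet. A reproducible fivefold IgG drop with normal IgM suggests defective T cell help, and day 7 was probably too early to assess GC-Tfh. In influenza, germinal centers form after that and peak around day 14. Earlier PD-1hi CXCR5hi cells can carry only intermediate Bcl6, far below mature GC-Tfh. This may not hold everywhere, so check it in your littermates.

My first bet is that early Tfh form but fail to mature or persist. Next come poor help, through reduced IL-21, IL-4 or CD40L, or poor positioning as in SAP deficiency, and lower absolute numbers hidden by a normal frequency. CD4-Cre also deletes in Tregs, so your gate could conceal excess Tfr cells.

Start with what you have: calculate cells per node if you recorded counts, and test the sera for IgG1, IgG2b and IgG2c (IgG2a in BALB/c). Selective IgG2c loss would point toward IFN-gamma and switching.

Then harvest on days 7, 10, 14 and 21, prioritizing day 14, counting Tfh, Tfr and germinal center B cells, with Bcl6, Foxp3 and ideally an NP class II tetramer. Compare Bcl6 intensity between the high and intermediate PD-1/CXCR5 gates, since percent positive hides maturation. Reserve some nodes for sections to see whether T cells enter germinal centers.

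High-gate Bcl6 rising only in littermates favors a maturation block. Normal Tfh numbers and Bcl6 with small germinal centers favor poor function, which you can test by coculturing equal numbers of sorted Tfh with wild-type B cells. Tfh loss preceding germinal center decline favors a maintenance defect. If Tfh and germinal centers both look normal, measure plasma cell output by ELISpot in node and marrow.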